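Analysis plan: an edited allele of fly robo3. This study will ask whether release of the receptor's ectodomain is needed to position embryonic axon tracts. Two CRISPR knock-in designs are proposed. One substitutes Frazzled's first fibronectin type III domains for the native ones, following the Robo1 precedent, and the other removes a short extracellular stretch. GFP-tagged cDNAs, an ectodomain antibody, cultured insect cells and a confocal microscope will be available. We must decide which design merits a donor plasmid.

The Frazzled design will be excluded despite its success in Robo1. In culture it leaves Robo3 fragmenting as before, removes detectable RPTP69d binding and abolishes the surface increase that RPTP69d normally produces. It will serve only as a non-binding reference.

The deletion and wild type will each be expressed with and without RPTP69d and judged on three criteria:

1. Blots of medium and lysate must show reduced ectodomain release.
2. RPTP69d must still co-immunoprecipitate.
3. Surface fraction, calculated per cell as detergent-free ectodomain staining divided by total GFP fluorescence, must still rise with RPTP69d.

If the surface response depends on binding, as we think probable, a design that misses the second criterion should also miss the third. Any failure will prompt an attempt to map the cut with truncation standards, followed by small local edits and retesting.

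A donor will be built only for a design meeting all three criteria, and cleavage will be reassessed in the edited flies' neural tissue. Otherwise, no tract defect will be assigned solely to shedding.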